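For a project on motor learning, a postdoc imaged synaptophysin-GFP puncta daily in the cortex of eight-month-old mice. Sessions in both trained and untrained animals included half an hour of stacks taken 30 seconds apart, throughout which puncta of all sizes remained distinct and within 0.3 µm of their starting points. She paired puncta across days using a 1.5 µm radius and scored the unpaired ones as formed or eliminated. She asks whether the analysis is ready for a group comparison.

Her approach is appropriate. Pairing by position goes wrong when puncta travel, split or merge between sessions, as they do in developing axons. A relocated punctum then contributes a false elimination and a false formation, and daily stacks should be used only for net density change.

These boutons are mature, and her own rapid recordings show them staying separate and well inside the pairing radius in both groups. That is the check needed before matching puncta across days, so she can finish the analysis as planned:

1. Locate each volume by its vessel pattern, and refine the alignment with axonal branch points. Analyze only the region covered on both days.
2. Detect puncta in 3D with the same settings throughout. Leave out sessions in which bone has grown into the field or mean punctum intensity has shifted, because poor visibility can resemble elimination.
3. Pair puncta one to one along the same axon within the 1.5 µm radius. Have ambiguous cases reviewed by someone who does not know which mice were trained.
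4. Calculate daily formation as 100 × new puncta/puncta on the earlier day, and daily elimination as 100 × lost puncta/puncta on the earlier day.
5. Plot the fields individually, then compare groups using per-mouse values or a model that nests fields within mice.

Her methods section should state the radius and the positional stability that supports it. She should also describe the outcome as turnover of presynaptic puncta, since she has no postsynaptic label to establish that each one is a synapse. With that wording, the comparison can go ahead.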